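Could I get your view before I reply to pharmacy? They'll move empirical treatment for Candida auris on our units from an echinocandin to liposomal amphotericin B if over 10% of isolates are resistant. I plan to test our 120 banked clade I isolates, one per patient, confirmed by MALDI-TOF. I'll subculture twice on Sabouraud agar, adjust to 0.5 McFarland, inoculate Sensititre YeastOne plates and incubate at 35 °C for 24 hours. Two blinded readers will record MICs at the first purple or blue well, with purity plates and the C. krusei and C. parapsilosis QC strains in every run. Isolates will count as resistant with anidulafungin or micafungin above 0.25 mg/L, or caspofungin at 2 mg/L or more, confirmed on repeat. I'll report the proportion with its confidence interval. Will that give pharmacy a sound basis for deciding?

Thirteen resistant isolates out of 120 would change treatment, so I am asking whether anything could misclassify that many. One isolate per patient avoids duplicate counting, MALDI-TOF with a current database identifies C. auris reliably, and your inoculum, incubation and purity checks are conventional. A single clade is appropriate if it is the one circulating on your units.

Caspofungin worries me most. Its MICs are unreliable in broth testing, and C. auris often shows paradoxical growth at high concentrations despite having a normal FKS1 target. Residual metabolism can keep the indicator pink, producing readings of 2 mg/L or more in susceptible isolates. Reading the first purple or blue well helps when there is a clear inhibited window, but not when color persists across the row. Because your definition accepts any one drug, caspofungin alone could push you past 10%. Repeats and second readers would reproduce the artifact, and the QC species could stay in range throughout.

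The other cutoffs deserve a look too. The 0.25 mg/L threshold corresponds to EUCAST methodology, whereas YeastOne is aligned with CLSI. Normal isolates can sit close to it, particularly for anidulafungin, so a one-dilution shift could create apparent resistance. Simply raising the threshold might miss real mutants, however, so I would rather resolve those calls independently.

Both errors favor switching to a more nephrotoxic drug, against which clade I often has reduced susceptibility. Your confidence interval would describe sampling uncertainty while leaving that bias invisible.

I am fairly confident that the current definition risks overstating resistance enough to mislead pharmacy, so I would make two changes. First, drop caspofungin from the definition and screen on anidulafungin and micafungin. Second, sequence FKS1 in the isolates those drugs flag, counting resistance mutations as confirmation and resolving any without one by reference broth microdilution with its matching cutoffs. The confirmed proportion and its interval should then give pharmacy a sound estimate to set against their threshold.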